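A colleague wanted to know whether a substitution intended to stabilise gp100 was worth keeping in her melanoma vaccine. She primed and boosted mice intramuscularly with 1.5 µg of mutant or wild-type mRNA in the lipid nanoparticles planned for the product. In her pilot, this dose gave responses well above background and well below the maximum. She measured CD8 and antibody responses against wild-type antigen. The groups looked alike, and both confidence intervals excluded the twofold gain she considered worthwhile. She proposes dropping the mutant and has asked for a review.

A tie between antigens is informative when a better antigen had room to produce a larger response. That room can be missing with a potent adenoviral vector. Even dilution may fail to restore it, possibly because fewer cells are transduced while each still makes ample antigen. The evidence for this is narrow, but it justifies retesting an adenoviral tie in a weaker format.

Her mice, however, received low-dose mRNA, and her pilot showed that responses could rise further. She has already made a sensitive comparison in the format she intends to use. The review can follow the ordinary steps.

1. Confirm from the batch records that the preparations had comparable RNA integrity and encapsulation, so that the mutant was not handicapped by poor delivery.
2. Check that the wild-type group landed in the range expected from the pilot.
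3. Confirm that both groups were assayed against the same wild-type material, since that represents what the tumour carries.
4. For each readout, subtract the mean log10 response to the wild-type vaccine from that to the mutant. Calculate the 95% confidence interval, then raise ten to the power of the difference and of each limit to obtain fold ratios.
5. Compare each upper limit with her threshold of two. This matters most, because a nonsignificant difference alone could simply reflect too few animals. Had the intervals been too wide, a repeat would need about 16(s/log10 2)² mice per group, where s is the standard deviation of log10 responses.
6. Ask whether the design calls for another model. This substitution was not aimed at human dendritic cell function, HLA binding or tolerance, so it does not.

Her intervals already exclude the gain she wanted. With the routine records in order, she should drop the mutant and continue with wild type.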